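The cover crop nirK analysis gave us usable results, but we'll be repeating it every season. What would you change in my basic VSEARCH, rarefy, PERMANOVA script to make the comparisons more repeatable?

The biggest improvement is to replace each season's fresh OTU clustering with denoised sequence variants, which keep their identity between runs. I'd make these changes:

1. Fix the primer trimming and filtering settings, with a maximum expected error of 1, then use VSEARCH's cluster_unoise and uchime3_denovo. Translate the variants and remove frameshifts and non-nirK sequences.

2. Label variants by sequence hash. Each season, update the catalogue and remap all reads so that older samples are counted on equal terms. If you also want 97% OTUs, try mothur's OptiClust, since VSEARCH's greedy clustering can lump distinct sequences of a diverse gene and blur treatment differences. Check whether it matters for your data by comparing PERMANOVA results across about ten rarefactions.

3. Choose one rarefaction depth that future runs can comfortably reach, and average Bray-Curtis distances over 100 draws with vegan's avgdist.

4. Set a seed, use 9,999 permutations and match them to the field design, usually within blocks. For analyses across seasons, keep each plot's repeated samples together when testing treatment. Report R² and a betadisper check alongside the p-value.

5. Keep settings in one configuration file under Git, and pin software with conda and renv.

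At the bench, keep the extraction kit and PCR conditions constant, and include a blank and the same three or four reference extracts in every run. Freeze those aliquots now, because without them a run effect can look just like a seasonal change.

Finally, rerun the existing data through the new script to give yourself a comparable baseline.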